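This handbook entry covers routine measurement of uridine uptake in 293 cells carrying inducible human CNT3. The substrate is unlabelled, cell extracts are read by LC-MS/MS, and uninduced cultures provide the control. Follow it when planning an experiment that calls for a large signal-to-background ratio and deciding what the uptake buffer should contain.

Each reading combines the uridine a cell takes up with the uridine it already holds. Induced cells take it up through CNT3, and both cultures also have their own equilibrative transporters, ENT1 and ENT2.

1. Prepare induced and uninduced cultures side by side. The ratio depends as much on the control as on the induced signal.
2. Keep 5 µM dipyridamole out of the buffer. Although it blocks both ENTs, it lifts the control reading almost fourfold here and the induced reading only about twofold, so half the ratio is lost.
3. Add 50 nM nitrobenzylthioinosine (NBMPR) together with 10 µM uridine to both cultures. This ENT1 blocker increases the induced signal while controls stay near their untreated level. Omitting the inhibitor is a close second choice.
4. Incubate for 10 minutes at 37 °C, then wash, extract and measure. Expect a ratio slightly above twenty under these conditions.
5. Report both signals along with the induced/uninduced ratio. A larger induced signal can conceal a poorer assay, so always judge the buffer by the ratio.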